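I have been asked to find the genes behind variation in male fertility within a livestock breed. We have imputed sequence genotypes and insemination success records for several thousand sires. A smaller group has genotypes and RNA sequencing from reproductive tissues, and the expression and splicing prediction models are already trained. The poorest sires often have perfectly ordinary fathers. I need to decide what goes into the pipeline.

Above all, I should feed recessive GWAS statistics into both S-PrediXcan and colocalization wherever they give stronger peaks. Ordinary fathers with poor sons hint at recessiveness, and additive coding keeps only about 2q/(1+q) of a fully recessive signal, a third at allele frequency q = 0.2. My dosage-trained models remain usable, because an allele can shift splicing with each copy yet harm only homozygotes.

I will fit a mixed model with genomic relationships, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor alleles and tested homozygotes must exceed about 0.5%. Per variant, I keep the recessive result with the smaller P, reversing the sign for 1/0/0. These go in unthresholded, while loci that fit additively keep additive statistics.

Expression and splicing get separate Bonferroni corrections. Choosing between codings inflates significance, and calibration is untested, so I will inspect regions away from peaks and require coloc.abf PP.H4 above 0.8. Finally, conditioning on the best colocalized variant should erase each peak.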